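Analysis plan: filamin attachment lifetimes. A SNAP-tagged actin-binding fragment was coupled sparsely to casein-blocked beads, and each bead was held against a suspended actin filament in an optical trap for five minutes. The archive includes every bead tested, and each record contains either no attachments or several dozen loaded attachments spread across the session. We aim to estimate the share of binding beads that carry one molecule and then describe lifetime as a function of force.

Scoring any binding as activity misleads when some beads bind once and then fall silent, probably because load removes adsorbed protein. Our archive contains no such beads, since every binder kept binding through dozens of pulls. We will therefore use the standard scoring, with f equal to binding beads divided by beads tested. We will calculate λ = −ln(1 − f) and report λexp(−λ)/f as the expected singly occupied share. Lifetimes from beads that always release in one step will be grouped by force and fitted as usual.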